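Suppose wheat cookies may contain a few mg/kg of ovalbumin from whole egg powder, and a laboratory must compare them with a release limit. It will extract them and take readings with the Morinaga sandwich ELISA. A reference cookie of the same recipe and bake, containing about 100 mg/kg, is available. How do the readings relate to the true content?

A hasty correction using that reference would report about half the ovalbumin present. A reading y equals the true content c times the recovery at that level, R(c). Dividing by the reference's recovery gives:

estimate = c × R(c)/R(reference).

Recovery is about four fifths near 100 mg/kg but little over a third at a few mg/kg, so the ratio is roughly one half. It cancels when the concentrations match. Therefore dose matching dough to reach your limit after baking, and extract this reference alongside the samples. Release only cookies reading below it by more than the measurement uncertainty.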